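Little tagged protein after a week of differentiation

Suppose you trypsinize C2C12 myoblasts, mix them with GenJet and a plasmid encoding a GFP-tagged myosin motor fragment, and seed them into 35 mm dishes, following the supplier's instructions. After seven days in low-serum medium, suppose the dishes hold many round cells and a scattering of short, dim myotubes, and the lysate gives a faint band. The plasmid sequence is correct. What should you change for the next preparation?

Transfect the myoblasts after they have attached. Giving this reagent to C2C12 cells in suspension can impair differentiation and yield little protein, even though the supplier recommends it. The poor differentiation has been judged only by appearance, and its cause is unknown. The polymer may stress detached cells, or replating may leave too few healthy neighbors to fuse. Seeding more cells does not cure it.

1. Grow healthy myoblasts in the dishes to about 95% confluence.
2. For each dish, combine 2 µg DNA and 8 µL GenJet in 200 µL serum-free DMEM. Leave for 15 minutes at room temperature.
3. Replace the culture medium with a separate 200 µL of serum-free DMEM, then add the complexes, making about 400 µL. Leaving out the extra DMEM lowers expression, probably because the cells are poorly covered.
4. Incubate for 20 minutes at 37 °C. Doubling the time or dose offers no clear benefit.
5. Add 2 mL warm growth medium and incubate for 3.5 hours.
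6. Rinse with DPBS and begin differentiation. One workable medium is DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Change the medium daily. Harvest on day 7, around when myosin fragment expression can be expected to level off.

If your workflow requires suspension, run it beside attached transfection and cells replated without complexes, and score fusion and expression on day 7. Poor fusion in both replated groups, with good fusion in the attached group, points to handling. Failure in only the transfected suspension group points to the complexes, so try a lower dose.

Otherwise, make the next preparation from attached cells under 400 µL. It costs almost nothing extra, while another failed differentiation costs a week.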